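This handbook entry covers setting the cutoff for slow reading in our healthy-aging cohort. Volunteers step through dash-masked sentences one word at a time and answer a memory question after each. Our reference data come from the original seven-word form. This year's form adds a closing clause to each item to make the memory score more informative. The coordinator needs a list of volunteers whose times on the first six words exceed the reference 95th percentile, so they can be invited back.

1. Collect reference data on this year's form. Longer sentences can shorten times on unchanged earlier words by roughly 25%, even with harder recall, so the old cutoff could miss slow readers.
2. Take the 95th percentile from those data, and apply it only to that form. Scoring just the first six words does not make the forms equivalent.
3. Do not simply rescale the old cutoff, because the effect's size is poorly established. If you need a conversion, randomly assign reference volunteers to the two forms and measure it.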